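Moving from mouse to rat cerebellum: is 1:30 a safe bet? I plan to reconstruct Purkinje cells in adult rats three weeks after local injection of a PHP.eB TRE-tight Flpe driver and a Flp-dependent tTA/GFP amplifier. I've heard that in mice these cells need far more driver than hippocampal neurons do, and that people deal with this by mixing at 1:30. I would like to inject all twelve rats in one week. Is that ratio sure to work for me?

No, although it is a sensible place to begin. What you heard about mice is right. With local PHP.eB in adults, 1:10,000–1:1,000 labels up to around a tenth of infected CA1 cells, and Purkinje cells are about equally sparse at 1:30, which is 30–300 times more driver. Even in mice, that is a usable ratio with possible room for improvement. In rats, expect that the regions may differ too, but measure the dose you need.

Set up 1:30, 1:300 and 1:3,000 in a few animals. Keep the amplifier dose and injection volume identical, and add the same amount of a constitutive red virus to each. After three weeks, score the proportion of red Purkinje cells that are green and check whether neighbouring trees can be separated. The marker matters especially in a new species, because it tells you whether an empty field was infected at all. If infection is good but even 1:30 gives too few cells, try more driver.

Hold back the twelve rats until that series has given you a ratio.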